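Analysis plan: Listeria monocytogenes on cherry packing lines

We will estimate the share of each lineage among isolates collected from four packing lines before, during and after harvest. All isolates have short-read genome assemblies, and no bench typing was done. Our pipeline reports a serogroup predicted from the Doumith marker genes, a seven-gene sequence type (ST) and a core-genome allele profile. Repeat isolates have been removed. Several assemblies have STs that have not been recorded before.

Converting predicted serogroups straight into lineages could inflate lineage I at the expense of lineage III. Some lineage III genomes contain ORF2819, so software calls them IIb just as a bench PCR would, and this lineage can be plentiful where fruit is packed.

Established STs will keep their known lineages. New STs matching a member of an established clonal complex at six loci will take that complex's lineage. All others will remain unconfirmed until placed in a neighbor-joining tree of core-genome MLST allele differences that includes references from all four lineages.

We will assign lineage only where clustering is clear, and never from novelty alone. Placement will override a conflicting serogroup, which we will retain as a marker pattern without inferring a serotype. Each lineage's share will be its isolate count divided by all deduplicated isolates for that line and period, with unresolved isolates shown separately.

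Evidence on how often IIb misleads is thin, so we will also report how many of our own IIb isolates and clones fall outside lineage I.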